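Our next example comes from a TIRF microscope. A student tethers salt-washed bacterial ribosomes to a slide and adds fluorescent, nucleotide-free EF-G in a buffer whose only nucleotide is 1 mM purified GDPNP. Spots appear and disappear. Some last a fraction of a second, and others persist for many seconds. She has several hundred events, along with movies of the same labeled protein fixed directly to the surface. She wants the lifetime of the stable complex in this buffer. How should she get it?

Whenever you see an analog stall, ask what else could enter the nucleotide pocket. In a running translation reaction, GTP is present because EF-Tu needs it. There, EF-G appears able to trade GDPNP for GTP while still on the ribosome, hydrolyze it and leave. The length of the stall then depends on the proportions of the two nucleotides, and you have to vary those proportions to interpret it.

Now look at her buffer. It contains no GTP, and the protein brought none along. Rescue by GTP cannot happen, so the ordinary dwell analysis is the right one.

First, she measures each event from appearance to disappearance, using one intensity threshold throughout and noting the shortest duration she can reliably detect. A spot still present in the last frame counts as censored, which means that it lasted at least that long.

Second, she fits the unbinned durations by maximum likelihood to p(t) = (f/τslow)exp(−t/τslow) + ((1−f)/τfast)exp(−t/τfast), where f is the slow fraction. She accounts for her detection limit, and enters censored events through their probability of surviving to the end of the movie. She then overlays the fit on the survival curve to see whether it describes the tail.

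Third, she gets the bleaching lifetime from the surface-fixed protein under matching illumination, and calculates 1/τ = 1/τslow − 1/τbleach. This is where she could lose the most accuracy. If the dye lasts only as long as the complex does, the uncorrected answer is half the true one. Ideally the dye should last about ten times longer, and if it falls far short, she should turn down the laser and record again.

Finally, she resamples ribosomes to obtain a confidence interval. She reports the corrected value as the residence time of EF-G in 1 mM GDPNP, with the buffer and temperature, and her question is answered.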